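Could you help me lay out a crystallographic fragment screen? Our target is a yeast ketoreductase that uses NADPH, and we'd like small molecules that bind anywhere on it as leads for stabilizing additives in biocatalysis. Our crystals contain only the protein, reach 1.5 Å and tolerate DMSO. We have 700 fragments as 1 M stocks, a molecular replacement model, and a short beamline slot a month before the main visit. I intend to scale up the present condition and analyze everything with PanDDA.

Spend the short slot deciding whether to screen with the cofactor bound. PanDDA flags density that departs from the other datasets, whatever its origin. In an enzyme whose loops need the cofactor to become ordered, apo crystals can diffract beautifully and still bury real hits under false events. Your 1.5 Å limit does not tell you whether this reductase is such an enzyme.

1. Grow your present crystals alongside co-crystals with the cofactor. A few millimolar NADP+, which keeps better than NADPH, is a reasonable first attempt.

2. Collect and refine a few datasets of each form, and confirm that the cofactor is present in the co-crystals.

3. Examine the loops around its site. Look for continuous backbone density, compare their B-factors with those of the protein core, and see whether they adopt the same conformation in every crystal.

4. Choose the form, which is the decision that matters most. If the cofactor orders the loops, co-crystallize with it. If the apo loops are already ordered and consistent, try a small apo pilot. If neither form is ordered, try a different construct or crystal form. If you lose the slot and cannot compare, include the cofactor.

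5. Build the search model as fully as the density permits, since that takes little effort.

6. Test a soak on the chosen crystals. Start by diluting the stocks tenfold in mother liquor, giving 100 mM fragment and 10% DMSO, and soaking for 24 hours. Reduce the dose or time if diffraction suffers, then flash-cool two crystals per fragment.

7. Run PanDDA and inspect the events. Look carefully at leftover density next to a ligand, as a fragment can stabilize a real alternative conformation.

Filling the cofactor pocket removes it from the screen, but your additives have no need to bind there. If the loops sharpen with cofactor, take co-crystals to the main visit.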